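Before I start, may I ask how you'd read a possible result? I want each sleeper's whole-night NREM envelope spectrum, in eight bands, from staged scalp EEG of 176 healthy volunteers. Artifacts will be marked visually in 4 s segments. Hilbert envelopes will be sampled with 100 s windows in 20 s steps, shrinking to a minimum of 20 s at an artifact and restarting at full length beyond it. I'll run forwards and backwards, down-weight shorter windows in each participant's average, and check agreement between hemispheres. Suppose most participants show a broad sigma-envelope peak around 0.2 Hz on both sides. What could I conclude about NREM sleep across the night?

A sigma envelope follows the amplitude of activity in that band, which in NREM is driven largely by spindles. If spindles occurred independently at random, their roughly one-second duration would give an envelope spectrum that was flat at low frequencies and then fell away. Filtered noise also gives a falling spectrum. Neither produces a local maximum at 0.2 Hz, so a peak visible before any whitening implies real temporal structure.

Could the windowing create it? The 4 s marking grid corresponds to 0.25 Hz, but you stop at artifacts instead of zeroing or splicing them, so that grid is not imposed on the signal. The 20 s step only determines where you sample. Even your shortest window holds four cycles and resolves about 0.05 Hz, so shortening would mainly blur the peak and affect the slowest frequencies, and those windows are down-weighted anyway.

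Breathing falls in the same range and would appear on both sides, so hemispheric agreement cannot exclude it. However, respiratory muscle or movement artifact would have to rival spindles within the sigma band, which is unlikely in clean sleep. It should also be more prominent in your higher bands, which you can check. Breathing could influence actual spindle timing, and testing that would need a respiratory trace.

The main limit is the averaging. N2 supplies most NREM time and the most prominent spindles, so it will probably dominate, and a peak present for only part of the night can survive in the mean.

You could conclude that, averaged over the night's NREM sleep, sigma activity in most healthy sleepers waxes and wanes with a preferred interval of about five seconds, most likely reflecting spindle recurrence. The breadth suggests loose timing, such as a refractory period would produce. To say that it holds throughout the night, split the spectra by N2, N3 and sleep cycle.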